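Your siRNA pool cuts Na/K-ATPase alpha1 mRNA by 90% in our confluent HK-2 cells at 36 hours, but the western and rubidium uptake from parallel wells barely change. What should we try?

Try harvesting at 72, 96 and 120 hours. The mRNA knockdown is good, but existing pumps turn over slowly, and confluent cells barely dilute them by dividing. Transfect at 30 to 50% confluence, and repeat at 48 to 72 hours for the later harvests. If you need a monolayer, reverse transfect and let it form during knockdown.

Compare mRNA, protein and uptake against a nontargeting control at each point, watching viability as the pump disappears. Keep rubidium uptake to 5 to 10 minutes, with and without 100 µM ouabain, to isolate pump activity. Uptake may lag protein loss because rising intracellular sodium stimulates the remaining pumps.

If the band persists at 120 hours despite low mRNA, check with a second alpha1-specific antibody, then move to inducible shRNA for longer suppression.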